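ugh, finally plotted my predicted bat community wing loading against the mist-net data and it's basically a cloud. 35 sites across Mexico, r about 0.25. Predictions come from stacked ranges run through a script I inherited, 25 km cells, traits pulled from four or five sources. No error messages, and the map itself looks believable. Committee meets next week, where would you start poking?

I'd start with whether the map and the nets are averaging the same bats. Stacked ranges usually count every species equally, while ground-level nets mostly catch understory phyllostomids and miss high fliers such as molossids, which have high wing loading.

The quickest test is to recompute each site's observed mean from presence alone, using the script's trait table, then restrict both sides to phyllostomids. Note which step moves r, and work through these:

1. The weighting differs. If presence alone helps, you were comparing an average species with an average individual. Validate against the unweighted mean, or weight predictions with independent estimates of local abundance. Keep weights, including any already in the script, only if they beat equal weighting, since crude ones such as population divided by range area can add more error than they remove.

2. The nets miss part of the community. If phyllostomids alone agree better, limit your claim to them, or add acoustic records.

3. Ranges overpredict local occurrence. A 25 km cell in Mexico can span dry forest and pine-oak forest. Compare species lists and plot residuals against elevational relief. If rugged cells are worst, clip ranges by elevation and habitat.

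4. The traits or script have a silent error. Wing loading in N/m² is 9.81 times the value in kg/m², and sources differ on whether wing area includes the body and tail membrane. Compare species shared between sources, count names lost in joins (Artibeus and Dermanura are likely offenders), and check that missing values don't become zeros. Then rebuild three cells by hand, which is worth doing regardless with inherited code.

5. The site means are noisy. Bootstrap by night, and see whether dropping sites with fewer than about 30 captures helps. If the intervals are as wide as the spread among sites, no map could correlate well.

With 35 sites, your r has a 95% interval of roughly -0.1 to 0.55, so don't chase small improvements. If nothing helps, compare means by ecoregion or elevation band and present the map as the regional species pool. For the committee, bring the original plot beside the like-for-like one, with points colored by habitat.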